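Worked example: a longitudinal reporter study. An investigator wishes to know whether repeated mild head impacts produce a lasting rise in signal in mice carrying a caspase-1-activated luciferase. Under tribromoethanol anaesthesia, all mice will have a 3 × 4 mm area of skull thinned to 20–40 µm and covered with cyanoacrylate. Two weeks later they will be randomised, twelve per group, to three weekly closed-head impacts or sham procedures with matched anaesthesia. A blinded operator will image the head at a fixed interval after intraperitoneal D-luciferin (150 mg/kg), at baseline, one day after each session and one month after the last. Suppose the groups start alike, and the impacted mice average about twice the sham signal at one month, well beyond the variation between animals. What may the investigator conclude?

The reporter gives light when caspase-1 activates the luciferase and luciferin is available, and the thinned, sealed skull lets more of that light reach the camera. Each reading therefore includes the animal's background activity, together with any response to the surgery and to the impacts.

Thinning and gluing can themselves cause inflammation, so could the window explain the rise? It would have to affect the impacted group more than the shams for reasons unrelated to impact. Here every mouse receives the same window before randomisation, recovers for two weeks and starts with a similar signal. Any lingering inflammation or drift in window clarity from the surgery is also present in the shams imaged at the same time. A shared background would, if anything, shrink the ratio between groups.

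The investigator may conclude that, in this preparation, repeated mild impacts cause a lasting rise in the head's caspase-1 reporter signal, which is about twice the sham level one month after the last impact. Matched anaesthesia, fixed imaging timing and blinding support attributing that difference to the impacts.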